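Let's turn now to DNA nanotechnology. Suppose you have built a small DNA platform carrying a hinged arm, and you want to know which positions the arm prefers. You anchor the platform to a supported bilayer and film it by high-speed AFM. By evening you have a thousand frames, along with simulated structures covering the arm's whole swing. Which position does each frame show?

Train a network on images simulated one line at a time, giving the platform a fresh random shift, tilt, and turn from its starting pose for every line. Make them at least as ragged as your data. Why? The real platform moves during scanning, so static templates can fit its torn outline and get the arm wrong, even with a known tip and limited tilt. Have the network name the state and recover the clean image, and only then fit that state's orientation. The evidence is mostly simulated, so check your populations independently.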